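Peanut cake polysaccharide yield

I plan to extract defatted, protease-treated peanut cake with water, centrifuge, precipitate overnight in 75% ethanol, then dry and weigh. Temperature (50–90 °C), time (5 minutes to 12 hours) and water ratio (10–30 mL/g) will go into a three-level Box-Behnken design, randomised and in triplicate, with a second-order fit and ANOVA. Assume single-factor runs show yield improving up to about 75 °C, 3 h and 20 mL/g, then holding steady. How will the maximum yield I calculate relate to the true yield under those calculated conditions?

Let's draw the time axis first. Our three levels are 5 minutes, about 6 hours and 12 hours. Since yield levels off at 3 hours, we get one low point and two equally high ones. The risk is that a parabola cannot rise and then stay flat, so it must arch above the plateau to pass through both high points.

We can size that arch. Call the plateau P and the shortfall at the lowest level D, and code the levels as −1, 0 and +1. The fitted curve is P + (D/2)x − (D/2)x². It peaks at x = 0.5, or about 9 hours, with a height of P + D/8. The real yield there is still P.

Water ratio has the same shape, because 20 and 30 mL/g both lie on the plateau, so we get another false peak near 25 mL/g. Temperature contributes less, since its 70 °C midpoint is still on the rise. Suppose, for illustration, that the plateau yield is 10%, the shortest time costs five percentage points and the lowest ratio costs two. Ignoring interactions, we would predict roughly 10.9% and obtain 10%. The bias would be negligible only if those shortfalls were small, which is unlikely for a five-minute extraction.

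Would the statistics warn us? Probably not, because a quadratic fits three levels along any one axis exactly. We can get an excellent R² and an acceptable lack-of-fit test while being wrong between the levels, and triplicates just estimate the same arch more precisely.

So we should expect the calculated maximum to overestimate the true yield at those conditions, by roughly an eighth of the time and ratio gains combined, and to recommend needless time and water. We should narrow the time range to about 1–4 hours or fit a saturating model with extra levels, then measure the yield at the predicted optimum alongside 75 °C, 3 hours and 20 mL/g.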